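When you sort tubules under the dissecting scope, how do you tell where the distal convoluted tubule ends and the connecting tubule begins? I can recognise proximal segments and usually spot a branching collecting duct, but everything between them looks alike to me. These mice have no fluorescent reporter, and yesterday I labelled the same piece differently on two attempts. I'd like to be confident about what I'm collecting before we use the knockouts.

You often can't tell reliably by eye, because in mice the late distal convoluted tubule (DCT) merges gradually into the connecting tubule (CNT). I'd collect by position and discard the transition.

Keep pieces attached to a landmark until you cut. For DCT, follow the thin thick ascending limb past its glomerulus to where it widens and coils, and take roughly the first 0.3 mm. For CNT, work backwards from a collecting duct and take the branches or arcades just upstream of a junction. DCT tends to look smoother and more opaque, and CNT more granular and irregular, but treat that only as supporting evidence. Reject loose fragments, and shorten the collagenase digestion if you keep losing the connections.

Before using knockouts, photograph and label a dozen or so wild-type pieces, then stain them and score them blind. Parvalbumin marks early DCT, NCC the whole DCT, and AQP2 the CNT and collecting duct. Calbindin spans the boundary, so it won't settle this alone. Running qPCR for NCC and AQP2 on small pools is a good alternative for checking purity.

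If you specifically need late DCT or early CNT, confirm pieces by staining afterwards, cross in a reporter, or report them together as DCT2/CNT. Recheck your criteria in the knockouts, since these segments can remodel.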